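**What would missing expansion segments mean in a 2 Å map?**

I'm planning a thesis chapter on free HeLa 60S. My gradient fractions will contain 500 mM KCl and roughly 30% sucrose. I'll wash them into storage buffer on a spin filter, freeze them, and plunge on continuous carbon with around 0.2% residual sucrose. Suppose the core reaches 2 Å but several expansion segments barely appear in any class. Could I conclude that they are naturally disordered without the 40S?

Not from that map. Gradient-purified 60S that is stored frozen can aggregate and lose peripheral rRNA order when prepared with so little sucrose, and continuous carbon doesn't rule this out. Your 2 Å would mostly describe the rigid core. Weak density farther out can come from either motion or damage.

Divide one gradient pool in two. Treat half as you planned, and keep sucrose in the rest like this:

1. Add five volumes of 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. You now have **about 12% sucrose**.
2. Concentrate with a 10 kDa centrifugal filter, then snap-freeze. A 2 µM stock makes the next step a simple tenfold dilution.
3. Bring the thawed sample to 200 nM subunits and **1.2% sucrose** with 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. Put 4 µL on a glow-discharged holey grid with a 2 nm continuous carbon film. After 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.
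5. Check aggregation on duplicate grids from each half.
6. Reconstruct both from the same number of particles, filter to about 6 Å and compare the segments.

The sucrose levels are the important part. They reduce clumping, even out the ice and improve peripheral order while still allowing better than 2 Å. Expect the expansion segments and L1 stalk to be fainter than the core regardless.

The evidence is limited, which is one reason to run your own control. Sucrose might protect the stock during concentration or freezing, or it might keep particles away from the air–water interface, so don't drop it at either stage.

If the segments come back, that points to a preparation effect. If nothing changes, you still haven't shown that the disorder is natural. Make the sucrose preparation your main sample, and claim mobility only for segments that classify, intact, into distinct functional positions.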